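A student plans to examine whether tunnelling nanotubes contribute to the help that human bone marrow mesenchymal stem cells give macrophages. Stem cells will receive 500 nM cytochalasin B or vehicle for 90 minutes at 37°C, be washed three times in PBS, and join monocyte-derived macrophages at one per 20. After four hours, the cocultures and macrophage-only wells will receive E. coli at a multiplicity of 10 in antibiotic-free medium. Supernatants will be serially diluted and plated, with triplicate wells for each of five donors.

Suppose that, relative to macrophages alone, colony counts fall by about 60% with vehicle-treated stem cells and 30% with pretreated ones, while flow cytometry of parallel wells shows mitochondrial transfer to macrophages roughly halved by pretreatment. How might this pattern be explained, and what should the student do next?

The colony counts measure live bacteria left in the supernatant, so a fall could reflect uptake, killing or direct inhibition by stem cell products. If nanotubes played no part, could you still get this pattern? You could if cytochalasin B disabled the stem cells generally, reducing both secretion and vesicle release. However, 500 nM is a low dose that affects fine protrusions much more than bulk trafficking, and the exposure is brief and reversible, so losing half their secretory activity is unlikely. Drug carried over to the macrophages is less plausible still after three washes and dilution into the coculture.

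The flow signal also needs a little care. If it comes from a mitochondrial dye, leakage can label macrophages without any organelles moving. Leakage should be similar in both arms given equal loading, so it could inflate the residual signal but would not readily explain the halving.

The likeliest reading is that nanotube-mediated transfer contributes to bacterial clearance. The remaining benefit could come from incompletely blocked or regrown nanotubes, mitochondria carried in vesicles, or soluble factors, so the student should not conclude that nanotubes account for exactly half. Next, I would compare direct coculture with transwell separation and with conditioned medium, intact and vesicle-depleted, using both treated and vehicle stem cells. A similar modest benefit from both without contact would support a separate secreted component and confirm that the drug spared it. Imaging genetically labelled mitochondria would verify the route, and a gentamicin protection time course would distinguish uptake from killing.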